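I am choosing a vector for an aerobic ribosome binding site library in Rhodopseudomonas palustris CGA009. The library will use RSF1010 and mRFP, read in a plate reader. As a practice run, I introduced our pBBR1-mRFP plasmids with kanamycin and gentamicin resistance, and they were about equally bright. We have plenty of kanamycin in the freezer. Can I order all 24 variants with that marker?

Best answer: A library ordered on that basis could make good ribosome binding sites look weak because most cells lack the plasmid. The markers perform alike for pBBR1-mRFP in CGA009, but with RSF1010, or with lacZ as cargo, kanamycin can leave under one plasmid per chromosome and severalfold less signal. The cultures still grow.

Plan on gentamicin at 300 µg/mL. The supporting replication is modest, so verify it before ordering.

First, treat wild type with each drug in your assay medium, note when growth ceases, and give survivors ten days on drug-free plates. Expect gentamicin to act sooner and more permanently.

Next, build one real RSF1010 library member with each marker, shielding mRFP from marker transcription with a terminator. Run qPCR on mid-exponential total DNA, using standard curves at 90–110% efficiency. Divide marker copies by copies of chromosomal dxs, and reject any version below one. Count dark cells by flow cytometry as well.

Use your kanamycin only if that exact construct passes. Adding more can slow growth without any established benefit.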